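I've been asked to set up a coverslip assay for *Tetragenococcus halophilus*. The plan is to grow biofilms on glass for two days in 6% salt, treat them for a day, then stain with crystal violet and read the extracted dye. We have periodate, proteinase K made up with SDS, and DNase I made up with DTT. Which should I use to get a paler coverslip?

The natural first try is any of the three against plain Tris, expecting fading. But in 96-well plates, this organism at this age and salinity stains darker after periodate or protease with SDS, and paler after DNase I with DTT. Glass may differ, so I'll run companion coverslips with each reagent's full buffer, additives included. Any darkening alone won't tell me that biofilm grew or a polymer is missing, since colour reflects dye binding as well as retained material. I'll start with DNase I against its DTT buffer.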